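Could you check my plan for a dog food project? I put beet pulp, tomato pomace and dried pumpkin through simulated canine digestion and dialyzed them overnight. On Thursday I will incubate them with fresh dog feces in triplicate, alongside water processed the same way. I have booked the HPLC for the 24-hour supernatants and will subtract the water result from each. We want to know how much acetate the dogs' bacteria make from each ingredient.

Add a sample from every bottle immediately after inoculation, centrifuge it promptly and freeze the supernatant. Acids from an ingredient can survive dialysis, and the water bottles cannot account for them. Your subtraction would credit that acetate to the bacteria, even if its concentration had fallen during incubation.

Subtract each bottle's starting concentration from its 24-hour value, then subtract the average change in the water bottles. This gives the ingredient's effect on net acetate production. Beet, tomato and pumpkin each need their own starting measurements, because they may bring in different amounts.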